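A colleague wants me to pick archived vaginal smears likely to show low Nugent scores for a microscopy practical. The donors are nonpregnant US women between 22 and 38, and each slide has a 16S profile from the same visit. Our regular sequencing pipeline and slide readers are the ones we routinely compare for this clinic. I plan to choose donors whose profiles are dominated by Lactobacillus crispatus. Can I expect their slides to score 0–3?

Most people would sort the table by Lactobacillus abundance and pull slides from the top, and that is my first thought too. Is there anything here to make it misleading?

The troublesome profiles are those with little Lactobacillus, Gardnerella or BVAB1, called type IV-C. Their scores are mixed, and the ones dominated by Enterococcus or Staphylococcus often score 0–3 although the point system suggests an intermediate result. If I were choosing low-scoring slides and declaring their communities Lactobacillus-dominated, I could mislabel those. But I am starting from profiles dominated by L. crispatus, which lie outside that group and typically score low. The donors and methods are also our familiar ones. The ordinary expectation applies, so here is my procedure.

1. I will take profiles that pass our normal quality checks and keep those dominated by L. crispatus, starting with the highest fractions.

2. I will match participant numbers and visit dates to the slides. Communities change over time, so the smear must come from the sequenced visit.

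3. I will choose one slide per donor, giving the class some natural variety, and add a few spares in case of fading or thick smears.

4. I will enter "expected Nugent score 0–3" on the selection sheet. Plentiful large Gram-positive rods earn few or no points, and scarce Gardnerella-like and curved rods add little.

5. I will have the slides read under oil immersion for the answer key, as we do for any practical. The reader will sum the Lactobacillus component of 0–4, the Gardnerella and Bacteroides component of 0–4, and the curved-rod component of 0–2. An occasional higher-scoring slide can be swapped for a spare.

This selection needs no special prediction table or extra comparison study. I will tell my colleague to expect low scores and pull the L. crispatus slides.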